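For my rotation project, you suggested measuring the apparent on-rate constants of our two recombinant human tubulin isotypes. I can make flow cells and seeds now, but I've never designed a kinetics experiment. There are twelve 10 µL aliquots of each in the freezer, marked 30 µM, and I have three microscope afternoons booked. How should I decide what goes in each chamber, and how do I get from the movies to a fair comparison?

Put one isotype at one concentration in each chamber, and measure plus-end growth across a concentration series. The slope of growth rate against concentration gives the apparent on-rate constant.

1. Budget four aliquots per isotype per afternoon. That gives 40 µL, and 20 µL mixes at 6, 9, 12 and 15 µM use 28 µL, leaving some for losses and measurement. Practice with brain tubulin first.

2. Each day, pool the thawed aliquots of each isotype, spin cold at about 100,000 g for ten minutes, and remeasure the concentration against a matching buffer blank. A 20% concentration error becomes a roughly 20% error in your answer.

3. Keep everything else identical: BRB80, 1 mM GTP, 0.1 mg/mL casein, one seed batch and a measured 35 °C. Use IRM if available, since it needs no label. For TIRF, use the same low label fraction and oxygen scavenger for both.

4. Use the first afternoon to find the range, starting at 9 µM. Go higher if seeds stay bare and lower if microtubules nucleate in solution. Run the full series on both remaining days, alternating isotypes and shuffling concentrations. Allow two minutes to warm, then record every two seconds for ten minutes. Eight chambers will fill an afternoon.

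5. Make kymographs in Fiji, ideally with filenames blinded. Measure growth slopes on about 20 microtubules per chamber, taking the faster end as plus. Average within each microtubule, then within each chamber.

6. Fit a line to the chamber means for each isotype and day, without forcing it through zero. For 14 protofilaments, typical of GMPCPP seeds, 1 µm/min is about 29 dimers per second, so multiply the slope by 29 to get the constant per microtubule end in µM⁻¹ s⁻¹.

Compare slopes within each day and show all three pairs, because days are your replicates. With one preparation of each isotype, confirm any modest difference using a second purification before attributing it to the isotype.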